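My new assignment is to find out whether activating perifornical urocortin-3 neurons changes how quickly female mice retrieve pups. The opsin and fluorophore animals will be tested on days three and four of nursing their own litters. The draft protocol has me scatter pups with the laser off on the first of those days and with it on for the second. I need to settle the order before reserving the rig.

A laser-off opening session would worry me in pup-naive virgins, because an unstimulated first encounter leaves them retrieving despite later activation. My animals will already be rearing litters, though. The baseline cannot be their first encounter, so omitting it would protect nothing, and it gives me a useful reference for each mother. Bench experience suggests that this stimulation does not disrupt maternal care, so I would not blame a null result on the order. I will keep the draft, baseline first, and compare the change in latency between opsin and fluorophore mothers.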